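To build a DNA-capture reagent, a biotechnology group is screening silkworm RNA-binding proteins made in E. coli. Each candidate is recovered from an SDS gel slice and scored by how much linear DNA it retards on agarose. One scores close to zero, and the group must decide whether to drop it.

Retardation depends on available binding sites. Host RNA can persist through SDS boiling, electrophoresis and electro-elution. If it blocks a fraction f of sites, then

available sites = total sites × (1 − f).

A low score therefore means either poor affinity or high f. This model is tentative, so test it by lowering f: titrate RNase-digested and mock-digested protein in parallel. RNase can itself retard DNA, which requires an enzyme-plus-DNA lane. The comparison assumes that RNA disappears while protein stays dissolved, so verify both. If either fails, try anion exchange or on-column urea washing followed by refolding.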